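Dear colleague,

A hurried reader of an HIV antibody map can assign antibodies to the wrong site. Restoring a missing sugar on the viral envelope is supposed to block only those aimed at the bare patch. Yet one such change also blocks antibodies to an adjoining site, and they get counted with the rest.

Something similar happens in Legionella. Deleting the adaptor IcmS should reveal which proteins need it for export. As cultures stop growing, however, the mutant also destroys a core piece of its secretion apparatus, and even proteins with no use for the adaptor appear dependent on it.

In each case, one change causes two losses, and only the intended loss is blamed. This brings me to your project.

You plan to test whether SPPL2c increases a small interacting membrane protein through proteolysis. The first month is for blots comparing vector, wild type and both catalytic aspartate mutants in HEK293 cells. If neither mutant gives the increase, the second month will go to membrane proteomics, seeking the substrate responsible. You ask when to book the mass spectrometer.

That booking depends on what a failed mutant means. Cleavage is your intended loss, like the bare patch or the adaptor. The accompanying loss could be binding, because both aspartates can help SPPL2c hold and protect an uncleaved partner. You might then spend a month hunting for a substrate that has no role in the increase.

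Please put a PAL-motif mutant into the first month's work. It keeps both aspartates, but you should verify normal expression and localization, and failure to cut a known substrate. Compare target binding for all constructs by co-immunoprecipitation, allowing for how much target you recover, as the precedent is a single partner. If PAL preserves the increase, drop the search. If every inactive mutant loses both increase and binding, you still have no answer. Book the instrument when they all lose the increase but continue to bind.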